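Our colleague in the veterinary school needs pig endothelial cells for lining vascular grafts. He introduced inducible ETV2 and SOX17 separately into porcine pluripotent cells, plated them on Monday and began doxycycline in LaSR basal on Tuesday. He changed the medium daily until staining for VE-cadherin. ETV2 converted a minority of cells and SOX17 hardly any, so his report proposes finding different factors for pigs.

These cells spent the whole induction on one plate in one medium. In human cells, that can conceal most of SOX17's activity and about two-thirds of ETV2's. SOX17 can respond strongly to sparse replating, while ETV2 does much better in plain DMEM/F12. Pig cells may differ, so he should check directly. He should run both factors in LaSR basal, mTeSR and plain DMEM/F12, replate half the wells on day 2 at about 18,000 cells/cm² with doxycycline, and compare positive percentages and cell yields before replacing either factor.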